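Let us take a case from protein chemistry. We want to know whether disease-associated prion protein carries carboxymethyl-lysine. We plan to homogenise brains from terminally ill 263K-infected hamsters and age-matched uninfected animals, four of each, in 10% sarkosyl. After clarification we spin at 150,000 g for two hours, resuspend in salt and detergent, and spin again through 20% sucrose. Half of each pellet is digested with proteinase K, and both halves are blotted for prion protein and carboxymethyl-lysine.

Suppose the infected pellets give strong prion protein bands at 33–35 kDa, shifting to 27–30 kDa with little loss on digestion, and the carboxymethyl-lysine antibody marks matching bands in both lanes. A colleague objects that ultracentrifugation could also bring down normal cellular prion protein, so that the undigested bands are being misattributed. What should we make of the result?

If this conclusion turned out wrong, where would I look? I would start with the colleague's suggestion, but normal prion protein is soluble in sarkosyl and should largely stay above the sucrose. To account for the undigested bands, it would have to make up much of the pellet's prion protein, which proteinase K would then destroy. Instead, nearly all the signal survives and shifts to 27–30 kDa, as the disease-associated form does. The uninfected pellets also provide a direct check on carry-over.

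What could those controls miss? The carboxymethyl-lysine antibody might stick nonspecifically to a heavy prion protein band, which uninfected pellets would lack. An unrelated modified protein is unlikely to reproduce the same shift, but nonspecific binding would. I have no particular reason to expect that from a validated antibody, and competition with carboxymethylated albumin, against unmodified albumin, would confirm specificity.

I would therefore read the result as good evidence that disease-associated prion protein carries carboxymethyl-lysine, with at least some in its protease-resistant core. Co-pelleted normal protein can be only a minor contributor. The blot doesn't tell me what fraction is modified, or whether modification preceded aggregation.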